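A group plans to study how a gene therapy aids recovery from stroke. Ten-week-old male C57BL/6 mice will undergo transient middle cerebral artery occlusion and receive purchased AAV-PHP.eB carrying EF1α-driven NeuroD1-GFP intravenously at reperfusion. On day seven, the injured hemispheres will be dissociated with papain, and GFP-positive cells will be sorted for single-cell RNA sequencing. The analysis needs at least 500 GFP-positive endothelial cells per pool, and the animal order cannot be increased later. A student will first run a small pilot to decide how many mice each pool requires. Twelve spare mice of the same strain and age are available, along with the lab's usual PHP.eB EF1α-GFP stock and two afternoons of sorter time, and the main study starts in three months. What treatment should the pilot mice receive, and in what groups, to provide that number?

The tempting pilot uses the GFP stock already in the freezer. But the number I need is sortable GFP-positive endothelial cells per injured hemisphere under the real treatment, so I should ask which substitutions would preserve it.

Strain and age match, and C57BL/6 mice have the endothelial receptor that PHP.eB needs, so those don't worry me. Could I skip the stroke? No, because ischemia changes perfusion, endothelial survival and how tissue dissociates. Papain and sorting losses will be captured if I follow the main protocol.

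That leaves the vector. A shared capsid and promoter suggest similar delivery, but I am counting cells that are alive, green and still endothelial after seven days. GFP linked to NeuroD1 may be dimmer, a neuronal transcription factor might alter endothelial identity or survival, and a purchased lot may differ in potency. Nothing stated excludes these risks. The lab stock could therefore give a reproducible overestimate, discovered only after the animal order is fixed.

Should I compare six mice on each vector? That would halve the animals informing the number I need, before any stroke deaths, to measure a vector absent from the stated study. Three months should allow the real one to arrive, and it must be bought anyway.

I would give all twelve mice the occlusion and the purchased NeuroD1-GFP vector at reperfusion, using the main study's lot and dose, in two cohorts of six, each reaching day seven on a sorter afternoon. I would process hemispheres separately, counting recovered live, GFP-positive, CD31-positive, CD45-negative cells. Pools should then be sized to reach 500 from the lower end of those yields, allowing for sequencing capture, quality filtering and mortality.

I suspect the yield will be lower than GFP alone would give, though I can't predict by how much. I am confident this is the sounder basis for the order.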